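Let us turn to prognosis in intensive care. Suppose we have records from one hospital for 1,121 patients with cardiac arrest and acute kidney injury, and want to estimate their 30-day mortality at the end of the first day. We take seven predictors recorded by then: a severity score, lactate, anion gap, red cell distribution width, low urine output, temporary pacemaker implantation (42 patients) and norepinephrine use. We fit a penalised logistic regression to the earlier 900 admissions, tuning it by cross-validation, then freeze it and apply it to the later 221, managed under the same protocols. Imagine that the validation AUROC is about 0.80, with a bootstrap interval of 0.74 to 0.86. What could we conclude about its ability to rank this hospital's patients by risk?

A prognostic model combines information available at the moment of prediction, and its AUROC measures how often a patient who dies scores higher than one who survives. We might hesitate over pacemakers, which go to selected patients. That selection would confound an estimate of their benefit, but we only need implantation to signal risk. It is known by the end of day one, and the same protocols govern both periods, so its meaning should carry over. Because we froze the model before testing it on later admissions, we can conclude that it ranks this hospital's patients usefully well, ordering about 80% of such pairs correctly, and plausibly 74% to 86%.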